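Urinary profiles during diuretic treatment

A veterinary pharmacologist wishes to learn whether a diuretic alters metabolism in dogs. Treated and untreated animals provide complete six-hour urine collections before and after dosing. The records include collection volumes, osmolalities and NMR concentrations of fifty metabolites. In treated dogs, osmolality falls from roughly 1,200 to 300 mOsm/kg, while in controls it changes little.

A quick analysis could report fourfold increases in compounds that were never really measured. Software may assign a steady concentration to noise, and dividing that number by 300 instead of 1,200 quadruples it.

Two conditions should therefore be established before osmolality is used as a denominator. First, the metabolite must remain quantifiable after dosing. Examine fits in the most watery specimens and tabulate results below the quantification limit for each group and period. Omit comparisons where measurement largely fails. Retain scattered low values with flags, and censor nondetects instead of assigning them a constant.

Second, its raw concentration must follow osmolality. On logarithmic axes, expect a slope near one, checking within groups and periods because true drug effects can distort the overall trend. No validated boundary exists, so judge slopes against their uncertainty and analytical precision. Report nearly constant compounds separately, without division.

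Divide the qualifying concentrations by osmolality and analyze their logarithms. Finally, compare concentration multiplied by volume across matching collections to see whether excreted amounts also differ.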